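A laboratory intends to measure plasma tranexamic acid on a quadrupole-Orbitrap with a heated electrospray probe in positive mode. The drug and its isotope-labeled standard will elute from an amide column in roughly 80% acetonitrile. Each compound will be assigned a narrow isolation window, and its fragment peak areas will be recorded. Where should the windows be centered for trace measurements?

Fragments come only from ions inside the window, so centering on [M+H]⁺ discards every other form. With unheated electrospray and acetonitrile-rich eluent, that loses most tranexamic acid signal, because [M+ACN+H]⁺ dominates. Whether heated probes behave alike isn't established, so the window must follow from observation.

Acetonitrile adds 41 units. Therefore, acquire full scans of a standard through the column at working settings, seeking m/z 199 co-eluting with 158. If it is minor or absent, keep 158. If it is large, test both in one batch of low-level spiked plasma, each against the matching labeled ion, and choose by signal-to-noise, accuracy and precision.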